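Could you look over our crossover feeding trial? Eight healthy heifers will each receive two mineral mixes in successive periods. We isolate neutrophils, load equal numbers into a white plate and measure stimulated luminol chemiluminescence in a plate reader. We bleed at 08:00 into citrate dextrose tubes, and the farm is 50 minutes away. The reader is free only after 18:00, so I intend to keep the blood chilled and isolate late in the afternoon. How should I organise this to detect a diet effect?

The light in each well comes from neutrophils still able to mount a burst, and these cells begin dying within hours of collection, even in the cold. By six hours roughly a fifth are no longer viable, and by twelve a third or more may be apoptotic. Equal cell counts therefore will not mean equal numbers of working cells. Neither citrate dextrose nor EDTA prevents this, and a crossover cannot restore a lost response.

Begin isolation within three hours of the first draw and assay promptly. Allowing 50 minutes for driving and 40 for packing, handover and a margin leaves 90 for bleeding. Rebook the reader, or bleed later at a fixed interval after feeding. Log delays, match them across diets and periods, and keep medium glucose constant.

Evidence for this limit comes from few animals, so first compare paired tubes isolated immediately and at your longest delay. Check light output, and count the preparations in which at least 80% of neutrophils are negative for both annexin V and propidium iodide.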